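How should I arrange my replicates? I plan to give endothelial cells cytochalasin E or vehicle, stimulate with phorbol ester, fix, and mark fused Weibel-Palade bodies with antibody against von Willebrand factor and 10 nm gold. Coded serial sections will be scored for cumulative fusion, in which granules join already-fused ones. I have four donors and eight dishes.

Your label binds the very cargo being secreted, so I checked whether it could change the secretion. Probes can do that, provided they meet a process that is still running.

With antibody in the stimulation medium, this design would mislead you. Cytochalasin alone keeps fused granules open for minutes without raising cumulative fusion, but together with antibody it raises it sharply, probably because trapped cargo stalls clathrin-mediated membrane retrieval.

Your antibody, however, arrives after fixation, when fusion has stopped. Go ahead with an ordinary paired design. Give each donor one drug dish and one vehicle dish, and process them together. For each dish, calculate the fraction of fused granules clearly touching another granule. Then analyse the four within-donor differences, counting donors as your replicates.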